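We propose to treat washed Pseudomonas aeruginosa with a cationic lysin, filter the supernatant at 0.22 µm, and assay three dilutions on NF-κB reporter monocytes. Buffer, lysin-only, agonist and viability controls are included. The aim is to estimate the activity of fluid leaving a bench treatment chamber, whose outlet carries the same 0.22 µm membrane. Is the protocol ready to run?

Review: Part of the sample is removed before measurement, which ordinarily makes me uneasy, because activity in the discarded part goes uncounted. With lysin-killed bacteria, filtration can remove the whole NF-κB response, possibly by holding back aggregates. A claim about total activity would therefore need unfiltered material, shown sterile by plating.

That error requires the retained material to be part of what you want to describe. Your subject is the outflow, which has itself crossed this membrane. Whatever stays in the chamber is outside the question, and the filtrate is the appropriate sample. Run the protocol as written, filtering the supernatant and keeping the listed controls, and report fold activation over buffer as the activity of the outlet fluid.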